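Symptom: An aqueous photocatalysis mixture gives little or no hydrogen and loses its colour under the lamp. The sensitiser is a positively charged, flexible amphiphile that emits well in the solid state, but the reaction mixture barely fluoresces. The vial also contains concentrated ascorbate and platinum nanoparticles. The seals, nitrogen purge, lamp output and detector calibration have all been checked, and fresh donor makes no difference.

Add sodium iodide to assemble the dye. Titrate it into the real donor solution until the fluorescence quantum yield rises to a plateau, and verify particles by microscopy. For 0.1 mM dye in 1 M ascorbic acid at pH 4, start with 25 mM iodide, added after the platinum.

The likely fault is dissolved dye, which loses its excitation through molecular motion. High ionic strength does not ensure aggregation, and excess ascorbate can dissolve even an iodide salt, probably by exchanging its counterion. Charge-diffuse anions bind into the aggregate, while chloride, bromide and nitrate are much weaker triggers. Iodide at this level still allows platinum to evolve hydrogen.

Use the suspension as it first forms. Heating followed by slow cooling can remove around nine tenths of the activity while leaving the particles fairly bright.

To confirm the fix, compare with a vial given water instead of salt, then filter a reacted sample and test both fractions. The solid should carry the activity. These figures derive from one dye family, so titrate again for each dye and medium.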